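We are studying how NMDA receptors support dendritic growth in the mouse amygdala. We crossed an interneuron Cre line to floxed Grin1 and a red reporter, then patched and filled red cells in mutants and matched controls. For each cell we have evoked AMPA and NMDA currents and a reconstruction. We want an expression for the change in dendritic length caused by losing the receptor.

Reporter activation and Grin1 deletion are separate events. If a fraction f of red cells is affected and changes by D, the pooled difference is fD + (1 − f) × 0 = fD.

That fraction depends on the driver. In hippocampal neurogliaform cells, Nkx2.1-Cre gives nearly complete loss, whereas limited evidence suggests Htr3A-Cre leaves a quarter null and half unaffected, without improving by three weeks. Pooling then halves D.

So measure f yourself. Calculate every cell's NMDA/AMPA ratio, call those below the control minimum affected, and estimate D against the remaining red cells in the same slices.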